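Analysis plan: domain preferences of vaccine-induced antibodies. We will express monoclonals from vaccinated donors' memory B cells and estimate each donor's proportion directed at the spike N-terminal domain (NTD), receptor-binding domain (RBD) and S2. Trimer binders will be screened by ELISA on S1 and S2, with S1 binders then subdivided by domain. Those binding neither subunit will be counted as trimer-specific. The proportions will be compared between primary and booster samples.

The trimer-specific category is defined entirely by negative subunit results, so it could absorb NTD antibodies. Binding to NTD and trimer without binding to S1 does occur in ELISA. Such clones would lower our NTD proportion and inflate the trimer-specific one. With support from only a lone pair of commercial fragments, the pattern justifies no numerical correction, and we will count it directly.

Every trimer binder will be tested on NTD, RBD, S1 and S2 at matched molarity, using both direct coating and tag capture. Controls will include antibodies that bind each domain and its parent subunit. These verify that protein is present without guaranteeing access to every epitope. If capture restores subunit binding, we will adopt it for both time points.

Clones positive only on a domain and the trimer will form a provisional category, reported by donor and visit. We will calculate proportions with and without them, and move a clone into a domain's confirmed total only when trimer knockouts and competition with mapped antibodies agree.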